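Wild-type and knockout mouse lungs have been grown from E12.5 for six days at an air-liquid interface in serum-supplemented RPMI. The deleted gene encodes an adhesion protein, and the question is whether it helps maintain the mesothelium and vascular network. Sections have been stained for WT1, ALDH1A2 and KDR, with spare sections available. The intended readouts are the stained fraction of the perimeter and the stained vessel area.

A cell is counted only if it is present, expresses its marker and is detected. Ignoring misplaced signal, this gives:

Stained fraction = true coverage × fraction expressing × fraction detected.

Staining therefore measures coverage only when the last two factors are near one. Uncultured E14.5 lung, processed alongside, checks detection. It cannot establish expression in explants, where WT1 and ALDH1A2 can both become unfaithful even in wild-type tissue. One measurement then contains two unknowns, so a low value on any surface cannot demonstrate lost mesothelium.

It follows that each marker must first label the expected structure reproducibly in independent day-six wild-type explants. Expect the mesothelial pair to fail, although the evidence is only qualitative and supplies no correction factor. Unless they pass, report mesothelium as not assessable, omit coverage, and examine uncultured knockout lungs instead.

The same reasoning applies to KDR, which can fail while vessels remain, so validate EMCN on the spare sections. Finally, score wild-type explants blind. Any rule that classifies them as defective needs revising or removing.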